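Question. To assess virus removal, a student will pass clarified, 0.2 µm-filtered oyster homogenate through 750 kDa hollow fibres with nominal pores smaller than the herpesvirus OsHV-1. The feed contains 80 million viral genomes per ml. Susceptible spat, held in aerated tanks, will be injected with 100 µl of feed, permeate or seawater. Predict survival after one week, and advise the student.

Model answer. Removal is being judged by an all-or-none outcome following a very large input. Once such an outcome has levelled off, the input can drop steeply without moving it. Yeast offer an example: they need so little of a correctly spliced growth gene's product that strains with very different splicing efficiencies can both grow.

Here the input is eight million genomes per oyster. Even 95% removal leaves 400,000, probably still on the mortality plateau, so the student could wrongly decide that the fibres retained nothing.

Leakage of that size cannot be predicted from pore ratings, but 750 kDa fibres can pass about 5% of OsHV-1, including infectious particles. Expect seawater controls to survive, while permeate may kill about as many as feed. The student should measure removal by qPCR, as log10(feed concentration/permeate concentration), and select the membrane by whether its permeate infects. Sparse evidence makes 500 kDa the largest cutoff giving no deaths, so add that module and verify its permeate in the same assay.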